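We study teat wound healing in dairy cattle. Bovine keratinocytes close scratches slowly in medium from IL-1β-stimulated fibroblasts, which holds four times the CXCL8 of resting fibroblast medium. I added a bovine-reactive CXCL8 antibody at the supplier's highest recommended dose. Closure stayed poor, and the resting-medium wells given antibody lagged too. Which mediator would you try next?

Keep CXCL8 on your list for now. The lag in resting medium suggests that your cells need some of it. If an excess also slows them, heavy blockade could carry them from too much signal to too little with no visible improvement. That pattern is inferred from limited trophoblast work, so it needs testing in keratinocytes.

Dilute the antibody in twofold steps from your present dose until it has no effect, and include a zero. Run the whole series in scratches with both media, pairing each dose with an equal amount of isotype IgG. The supplier's potency figure measures blockade and cannot tell you which dose restores movement.

From percentage closure, calculate rescue as (stimulated with antibody − stimulated with isotype)/(resting with isotype − stimulated with isotype). Take the lowest dose that approaches 1 while leaving resting wells at normal speed, then confirm it and its neighbors on fresh batches. Also add graded bovine CXCL8 to resting medium to see whether excess reproduces the delay. If lower and intermediate doses fail too, widen your search.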